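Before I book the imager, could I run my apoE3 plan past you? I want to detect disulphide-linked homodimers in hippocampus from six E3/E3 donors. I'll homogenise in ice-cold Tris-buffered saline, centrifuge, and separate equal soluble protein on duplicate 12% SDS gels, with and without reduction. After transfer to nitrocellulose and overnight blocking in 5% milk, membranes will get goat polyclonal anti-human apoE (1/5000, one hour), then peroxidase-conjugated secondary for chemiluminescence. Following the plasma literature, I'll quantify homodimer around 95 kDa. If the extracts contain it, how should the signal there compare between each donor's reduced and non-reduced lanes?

Let's put the sizes up first. ApoE is about 34 kDa, so two copies make 68 kDa, but the disulphide-linked dimer migrates anomalously slowly, and around 95 kDa is the right place to look.

Could our polyclonal recognise something unrelated there? It could, but an ordinary cross-reacting protein would appear in both lanes. To fool us, it would need to be comparably bright, run at that position and also vanish on reduction. That combination is unlikely, and an E4/E4 extract would check it if we have one.

Could the reductant run out? With roughly 50–100 mM DTT against at most a few millimolar protein cysteine, we have a large excess, and heating finishes the job in minutes. Using separate gels also stops reductant from diffusing into non-reduced lanes.

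So for each donor whose extract contains homodimer, we expect a clear band near 95 kDa without reduction that falls to about background with reduction. Its material moves to 34 kDa, although that gain may be subtle if dimer is a minor fraction. We should image both membranes together, including a short exposure that leaves the monomer unsaturated, and count the reduction-sensitive signal as homodimer in the extract. You can book the imager.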